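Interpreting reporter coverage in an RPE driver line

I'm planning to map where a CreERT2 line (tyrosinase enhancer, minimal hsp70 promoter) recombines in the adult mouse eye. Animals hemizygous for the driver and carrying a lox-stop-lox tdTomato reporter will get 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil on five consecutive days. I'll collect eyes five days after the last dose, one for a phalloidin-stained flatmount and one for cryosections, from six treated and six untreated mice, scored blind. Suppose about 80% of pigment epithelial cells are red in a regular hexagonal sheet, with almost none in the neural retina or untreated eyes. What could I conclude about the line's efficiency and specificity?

Consider what one of your pigment epithelial cells goes through. It holds CreERT2 largely inactive in the cytoplasm until tamoxifen metabolites arrive from the choroid. Over five days it gets repeated chances to excise the stop cassette, and then has five more days to accumulate tdTomato. The change is permanent and the cell rarely divides, so its colour at collection is a good record of what happened during and shortly after dosing.

I did wonder whether stress could switch on the hsp70 promoter and label cells regardless of the enhancer. However, a minimal promoter mainly provides a transcription start site, and the minutes between enucleation and fixation are far too short to make Cre, recombine and mature a fluorescent protein. Substantial stress-driven expression during dosing should also label the neural retina, which is almost blank. The estradiol is a very poor ligand for ERT2 and is unlikely to matter at that dose.

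The cell might also be harmed by nuclear Cre. If enough cells had died to distort your percentage, their neighbours would have spread into the gaps, leaving enlarged, irregular outlines. Your regular hexagonal sheet argues against that at this time point.

You can therefore conclude that the line gives efficient, tamoxifen-dependent recombination in about 80% of adult pigment epithelial cells under this regimen, with very little leak and strong selectivity over the neural retina. That figure applies to this reporter, and a less accessible floxed gene may recombine less well. Before extending the specificity claim to the whole eye, score the ciliary body, iris and choroid in the cryosections you already plan, since their pigmented cells are the likeliest other sites for a tyrosinase enhancer to act.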